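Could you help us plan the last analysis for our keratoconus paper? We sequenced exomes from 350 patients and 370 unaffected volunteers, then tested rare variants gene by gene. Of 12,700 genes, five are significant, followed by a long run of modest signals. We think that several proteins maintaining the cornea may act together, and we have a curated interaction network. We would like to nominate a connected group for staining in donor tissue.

The natural first move is to put your five significant genes into HotNet2. However, it seldom reports genes you did not score, so you would gain almost nothing, and such a short input may be rejected. Jumping to the top 100 could waste over half your staining on irrelevant proteins, while a local FDR inflection gives no dependable cutoff.

I suggest first adjusting all the ranked p-values with q(i) = min[12,700 × p(j)/j] over j ≥ i. Your shortlist is then whichever is longer: the network genes with q < 0.5, or the 20 network genes with the strongest p-values. It will usually be the latter. Score these as −log p and zero the rest.

Next, tabulate the subnetworks under all four δ cutoffs, highlighting consistent members. Weigh each gene's variant evidence before ordering antibodies, and describe strong solitary hits alongside the modules.

Finally, repeat the whole procedure on scrambled diagnoses to gauge chance clustering. This is worthwhile because the recipe comes from idealized simulations, and it helps only if your causal genes really are network neighbors.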